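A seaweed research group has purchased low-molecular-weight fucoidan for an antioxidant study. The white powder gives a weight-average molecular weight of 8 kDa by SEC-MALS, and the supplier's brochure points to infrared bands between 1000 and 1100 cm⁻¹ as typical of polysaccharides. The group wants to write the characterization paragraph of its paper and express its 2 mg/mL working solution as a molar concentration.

Dividing concentration by molecular weight assumes that the powder is fucoidan. Yet scattering carries no chemical identity, and those infrared bands arise in mannitol too. A powder without fucoidan could give both observations, so the test must follow from what defines the polymer, namely fucose and sulfate.

Bound fucose is released by acid. Therefore, treat 10 mg with 2 M trifluoroacetic acid at 120 °C for two hours, dry, redissolve and filter. Quantify fucose, glucose, mannitol and uronic acids against standards by anion-exchange chromatography with pulsed amperometric detection, alongside unhydrolyzed material. Fucose should account for a major part of the powder's mass.

Each sulfate contributes 32 g of sulfur per mole, and each six-carbon residue contributes 72 g of carbon. If all sulfur is bound sulfate, combustion analysis therefore gives sulfates per sugar as (%S/32)/(%C/72), or 2.25 × (%S/%C). Infrared absorption at 1210–1260 cm⁻¹ should corroborate it. No cutoff is validated, so compare with a verified fucoidan.

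Replace a lot lacking either component. Until both are confirmed, report the lot and 2 mg/mL, mark its identity unverified, and give no molarity.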